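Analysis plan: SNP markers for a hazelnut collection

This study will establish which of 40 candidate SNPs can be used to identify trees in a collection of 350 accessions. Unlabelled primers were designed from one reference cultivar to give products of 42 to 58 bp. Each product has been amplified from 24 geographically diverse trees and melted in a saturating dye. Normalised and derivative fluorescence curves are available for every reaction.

Clear separation of groups will not suffice for acceptance. Any marker showing more than one heterozygote shape will be repeated, with persistently unusual calls withheld. Even a 5' primer mismatch can disadvantage one chromosome, making a heterozygote resemble the homozygote of the fully matched allele.

Because support for the 5' effect is modest, we will examine the cause directly. Outside primers will be used to sequence approximately 500 bp around the SNP in one atypical heterozygote, one typical heterozygote and one homozygote. Variation anywhere beneath either genotyping primer will trigger replacement with a spare candidate.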